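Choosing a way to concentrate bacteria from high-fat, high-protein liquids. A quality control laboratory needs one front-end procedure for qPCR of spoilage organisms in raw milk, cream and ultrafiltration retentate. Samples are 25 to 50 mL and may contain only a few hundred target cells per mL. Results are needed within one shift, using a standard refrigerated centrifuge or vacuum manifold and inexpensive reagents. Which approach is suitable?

Use chemical clarification followed by centrifugation. Citrate disperses casein micelles, while mild detergent and warmth help release cells from fat, leaving a pellet small enough to extract whole. Direct filtration clogs quickly with these products, and plain centrifugation loses cells into the cream and gives a bulky protein pellet.

As a starting procedure, dilute 25 mL of milk with an equal volume of warm diluent, or cream and retentate with three to four volumes, to give final concentrations of 2% trisodium citrate and 0.1 to 0.5% Triton X-100. Mix for 10 minutes at 40 °C, then spin at 8,000 to 10,000 g for 15 minutes at 4 °C, or about 30 minutes at 4,000 g. Lift off the firm fat, swab the tube wall and aspirate, leaving about 1 mL. Transfer to a microtube, pellet, and wash once with citrate and once with PBS. If retentate still gives a large pellet, add a short protease digestion or an EDTA wash.

Bead beat the entire pellet so that spores, Gram-positives and yeasts are opened, purify on an inhibitor-removal column and elute in 50 µL. At 200 cells per mL, 25 mL contains 5,000 cells, so even 20% overall recovery puts about 100 genome equivalents into a reaction using 5 µL. Allow four to five hours including qPCR.

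Validate each product with low-level spikes of the actual targets, left overnight in the cold to associate with the fat and counted again before processing. Include a blank with each run and a whole-cell process control in every sample. If that control comes up late, test a tenfold dilution of the extract: a shift well below 3.3 cycles indicates inhibition, while a normal shift points to cell loss.

If recovery from cream is poor, re-extract the fat layer with warm diluent and pool the pellets. Filtration after protease and detergent treatment is worth the extra work only when pellets remain too loose to recover reliably.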